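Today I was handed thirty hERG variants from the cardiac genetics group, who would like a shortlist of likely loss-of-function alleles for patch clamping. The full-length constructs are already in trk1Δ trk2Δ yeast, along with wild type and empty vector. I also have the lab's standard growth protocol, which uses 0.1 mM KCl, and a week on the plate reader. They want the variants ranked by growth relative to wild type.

My ranking means nothing unless wild type itself grows, and at 0.1 mM it shouldn't. Anything up to 1 mM is for efficient uptake proteins. hERG helps only a little, probably because it is mostly shut at yeast voltages, and needs roughly 5–10 mM KCl. Following the protocol could put all thirty variants on the shortlist.

So this week goes to finding where empty vector begins growing, because I need to work just beneath that. I'll pregrow both controls at 100 mM, wash well, and seed at OD 0.05 into our inducing base at pH 6.0 with 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. After five days at room temperature, I'll compare slopes of ln(blank-corrected OD) against time. I want the widest reproducible gap with empty vector still nearly flat, and my guess is 7.5 mM.

Then I'll rank the variants there, checking their health at 100 mM. Other groups' experience is mixed, and I can't assume this separates patient alleles, so a known dead allele must fail while wild type grows before I send any list.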